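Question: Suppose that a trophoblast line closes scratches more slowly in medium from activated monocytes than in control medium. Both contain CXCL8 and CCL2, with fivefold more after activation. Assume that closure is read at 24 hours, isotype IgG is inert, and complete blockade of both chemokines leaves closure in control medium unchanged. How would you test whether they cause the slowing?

Model answer: Neutralization removes the normal supply of a factor along with its surplus. This can disguise a rescue, provided that the measured function depends on the normal supply. Some trophoblasts probably do need baseline CXCL8 and CCL2, so saturation slows them, and antibodies must be titrated to remove only the excess.

This line, however, closes normally under complete blockade in control medium, so losing the baseline costs it nothing. Add both antibodies at a single saturating dose, with matched isotype wells in both media. Recovery towards control closure implicates the chemokines, whereas unchanged slow closure points to other mediators.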